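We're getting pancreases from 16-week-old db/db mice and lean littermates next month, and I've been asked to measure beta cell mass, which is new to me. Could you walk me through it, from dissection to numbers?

Beta cell mass is pancreas weight multiplied by the insulin-positive fraction of tissue area. Aim for six to eight mice per group, recording body weight and glucose.

Remove the whole pancreas promptly, trim off fat (abundant in db/db mice), blot and weigh. Fix it flat in formalin overnight and embed in paraffin.

Cut 5 µm sections at five or six levels at least 200 µm apart. Immunostain for insulin with DAB and hematoxylin, then scan whole sections.

In QuPath, working blind, divide summed insulin-positive area by summed pancreatic area, excluding fat and lymph nodes. For example, 1% of 200 mg gives 2 mg for that mouse. Check your threshold on db/db sections, because their degranulated beta cells stain faintly and are easily missed.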